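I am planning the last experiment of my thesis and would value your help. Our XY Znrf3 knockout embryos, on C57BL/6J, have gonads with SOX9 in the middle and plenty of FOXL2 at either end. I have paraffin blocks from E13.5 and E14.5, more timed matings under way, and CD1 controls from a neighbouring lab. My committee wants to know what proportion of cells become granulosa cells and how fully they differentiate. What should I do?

Your biggest risk is counting supporting-like cells (SLCs) as granulosa. These Pax8-expressing cells expand greatly in this mutant and can express Foxl2. Pax8 expression reaches the poles, so removing rete and interstitium will not solve the problem. The overcount may be substantial, though its size in sections is unknown.

1. Collect stage-matched XX and XY controls on C57BL/6J. Its testes normally commit later and look more feminised than CD1 testes.
2. Co-stain FOXL2, SOX9 and PAX8, with NR5A1 to outline somatic tissue.
3. Verify PAX8 in mesonephric tubules, but set the threshold from negative-control background. A bright cutoff misses precisely the SLCs with the most Foxl2.
4. Record each pole, the centre and the mesonephric border separately.
5. Classify FOXL2 cells as possible SLCs if they have PAX8, mixed if they have SOX9 without PAX8, and candidate granulosa if they have neither.
6. Calculate 100 × candidates / gonadal somatic cells, then repeat with every FOXL2-positive, SOX9-negative cell. The gap indicates ambiguity without bracketing the truth, because PAX8 occurs in other cells, while faint SLCs and precursors can pass as candidates.
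7. Stain neighbouring sections for Sox9/Fst or Col18a1/Sulf1. SOX9 and FOXL2 proteins seldom coexist and can understate mixed identity.

These counts remain provisional, since the scheme is unvalidated and no known marker distinguishes the types cleanly. For defensible proportions, run single-cell RNA sequencing on individual gonads from your new litters. Cluster mutants with controls, and count granulosa cells, SLCs and precursors separately.

To assess differentiation, rank genes by area under the ROC curve for wild-type granulosa versus other XX cells. Add them sequentially to a generalised linear model, retaining those that improve cross-validated discrimination until it plateaus, at roughly 25–50 genes. Repeat for Sertoli versus other XY cells. Plot both scores for every supporting cell, labelled by cluster, because SLCs can earn high granulosa scores. Finally, check that wild-type E14.5 testes contain almost no mixed cells.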